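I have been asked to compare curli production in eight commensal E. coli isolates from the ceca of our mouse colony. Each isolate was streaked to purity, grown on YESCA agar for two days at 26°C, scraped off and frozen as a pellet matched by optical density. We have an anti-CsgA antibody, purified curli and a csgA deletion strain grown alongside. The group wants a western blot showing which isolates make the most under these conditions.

The word "ceca" makes me stop and think about the preparation. When curli is extracted directly from intestinal tissue, it can survive one formic acid treatment and stay in the gel well, possibly because debris shields the fibers. That material calls for three rounds of 90% formic acid, freezing and lyophilization before an empty monomer position means much.

But these pellets were scraped from agar. The cecum is only where the isolates originated, and there is no tissue in any tube. One treatment usually suffices for cultured bacteria, so I have no reason to spend two extra days on them.

I will disperse equal amounts of cells in 90% formic acid in the fume hood, freeze them and dry them once in acid-compatible equipment. Then I will dissolve the residues in SDS sample buffer and blot for CsgA, with acid-treated purified curli as the positive control and the deletion strain as the negative. I will compare the bands at about 15–17 kDa on an unsaturated exposure.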